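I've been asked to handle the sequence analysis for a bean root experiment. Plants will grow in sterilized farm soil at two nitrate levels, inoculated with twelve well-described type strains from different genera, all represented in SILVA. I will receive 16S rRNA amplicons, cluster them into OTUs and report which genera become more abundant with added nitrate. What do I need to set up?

Farm soil, nitrate and naming the responders make me think of nrfA. With that gene, FunGene's plain lineages leave many abundant, treatment-responsive OTUs at "Bacteria", and I would start with clade-prefixed references that include soil clones. Those leave far fewer unclassified, although it isn't settled whether the labels or the closer references are responsible.

Could either issue apply here? My marker is 16S, on which the standard taxonomy is largely built, so I have no reason to expect its tree to conflict with these genus names. And the organisms are twelve characterized strains already in SILVA, so close references are available. Neither possible obstacle is present, and clade prefixes or extra clones would have nothing to repair.

The work is routine, then. I'll filter the reads, remove chimeras, cluster OTUs and classify their representatives with mothur's Wang method at our usual bootstrap cutoff. I'll drop plant organelle reads, match the genera to the inoculum list and compare relative abundances with pots as replicates. I'm using SILVA as it stands.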